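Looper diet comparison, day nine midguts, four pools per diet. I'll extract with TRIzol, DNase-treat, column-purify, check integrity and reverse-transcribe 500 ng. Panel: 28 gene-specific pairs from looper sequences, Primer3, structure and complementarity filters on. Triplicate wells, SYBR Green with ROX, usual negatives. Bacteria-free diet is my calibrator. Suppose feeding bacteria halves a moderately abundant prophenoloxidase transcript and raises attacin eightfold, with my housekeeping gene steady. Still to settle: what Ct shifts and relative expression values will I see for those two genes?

I'll start from how Ct depends on template. If the product doubles each cycle, half as much starting material needs one extra cycle to reach threshold, and eight times as much needs three fewer. With 500 ng in every reverse transcription and a steady housekeeping gene, those shifts carry straight through to ΔΔCt.

My main question is whether all the fluorescence belongs to the intended product, because SYBR Green also reports primer dimers and off-target amplicons. That would matter most for attacin in the bacteria-free group, where its template is scarcest. To shrink eightfold to fourfold, a constant background would have to contribute about 1.3 times the true calibrator signal. That seems unlikely with filtered, gene-specific primers and DNase-treated RNA, and less likely still for a moderately abundant prophenoloxidase transcript. Dimers generally appear late, and the negatives and a melt curve should reveal a contribution that large.

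I also wonder about imperfect efficiency. At 90%, each cycle multiplies the product by 1.9, so the shifts become about 1.08 and 3.24 cycles. Assuming perfect doubling would then give 0.47 and 9.4, which is a modest error that leaves the interpretation intact.

So I expect prophenoloxidase to come up about one cycle later in the bacteria-fed midguts, with a ΔΔCt of +1 and relative expression of about 0.5. Attacin should come up about three cycles earlier, with a ΔΔCt of −3 and relative expression of about 8. The housekeeping Ct should stay essentially unchanged, and the bacteria-free calibrator is 1 for both genes by definition.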